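Grow a population under a handicap, and it fills with members that have found a way around it. I have two examples from my reading.

Slow-growing mycobacteria need the ESX-5 secretion system unless their outer membrane leaks. Anyone isolating mutants in that system therefore selects for unrelated envelope defects, and may blame the missing gene for their effects.

Likewise, evolved bacteria can have a useful mutation undone to test whether they need it for growth on a nutrient. If the starter culture contains that nutrient, new compensating mutants probably multiply, and the mutation looks unnecessary. In both cases, what grows differs from what was built.

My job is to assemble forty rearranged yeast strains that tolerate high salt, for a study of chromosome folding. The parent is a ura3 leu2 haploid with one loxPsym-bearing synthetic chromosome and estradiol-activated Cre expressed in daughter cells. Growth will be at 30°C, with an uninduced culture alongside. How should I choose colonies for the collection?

My handicap is recombination, which kills or slows many cells. Mothers and Cre mutants can avoid it and are probably enriched, so I could bank many chromosomes with nothing new to fold. Unlike the bacterial variants, these escapers needn't carry any mutation, so I need evidence that Cre acted.

An empty uninduced plate won't establish rearrangement. With ethanol, limited evidence suggests that only a quarter to two-fifths of colonies are rearranged, and nobody knows why the others need induction. I suspect trouble with salt too.

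I'll put URA3 and LEU2 convergently, without start codons, between opposed wild-type loxP sites behind one promoter and start codon. Inversion then leaves a heritable Leu+ record. After choosing an induction time from switching and viability, I'll plate without leucine at a salt level that just stops the parent. I'll measure the rearranged fraction in random picks by PCR across loxPsym sites, sequencing some negatives, and bank only confirmed strains.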